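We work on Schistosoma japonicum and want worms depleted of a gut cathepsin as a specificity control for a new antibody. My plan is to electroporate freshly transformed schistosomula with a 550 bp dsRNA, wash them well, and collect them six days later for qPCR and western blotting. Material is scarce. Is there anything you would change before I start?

Add an unpulsed group that stays in 30 µg/ml dsRNA for all six days. In newly transformed S. mansoni, sustained exposure drives most silencing, probably through early feeding. It typically gives over 75% knockdown in gut and tegument, whereas pulsing and washing gives 0–15% and about 50%, respectively. Your plan could leave the band intact and make a good antibody look nonspecific.

Results vary among laboratories, and your species may differ. Compare both treatments with their own irrelevant-dsRNA controls, and judge the antibody only on worms with confirmed knockdown.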